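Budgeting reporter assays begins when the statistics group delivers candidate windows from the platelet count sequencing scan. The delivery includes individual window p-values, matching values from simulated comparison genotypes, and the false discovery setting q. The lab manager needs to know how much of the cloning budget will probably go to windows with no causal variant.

1. Ask how the comparison genotypes, or knockoffs, were generated. Hidden Markov versions paired with marginal p-values can exceed q, including with 50 states and common variants, so q times the list length may understate waste.
2. Request a sequential regression rerun, which is more likely to meet q. Each dosage is regressed in turn on neighbors outside its linkage cluster and their existing knockoffs. Fitted values plus permuted residuals supply five jointly generated sets.
3. Have the list reselected, since its membership may change. Using ancestry-adjusted −log10(p), count real winners R and knockoff winners K leading the remaining scores' median by at least t. Take real winners at the smallest t satisfying (1 + K)/(5 × max(1, R)) ≤ q.
4. Require hundreds of realistic simulated traits through that exact generator and score. Obtain the mean false fraction at several distance tolerances, because a construct beside a causal variant still misses it.
5. Estimate waste as q × windows × cost per window only if calibration holds. Otherwise, substitute the simulated rate, as no general correction factor is known.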